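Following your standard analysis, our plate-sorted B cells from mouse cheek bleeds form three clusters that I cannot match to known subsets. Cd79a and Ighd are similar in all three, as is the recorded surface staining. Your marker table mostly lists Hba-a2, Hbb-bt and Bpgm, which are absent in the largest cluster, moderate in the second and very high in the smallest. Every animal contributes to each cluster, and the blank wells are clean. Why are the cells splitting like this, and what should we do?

The likeliest cause is red cells, especially RNA-rich reticulocytes, being sorted along with some B cells. Small and lacking nuclei, they can reach a large minority of wells despite lysis, washing and singlet gating. All three markers are erythroid, so you probably have one population with varying contamination. Clean blanks argue against contaminated reagents.

1. Confirm by checking that Alas2 and Slc4a1 follow the same gradient.
2. Plot each well's mean log-normalised globin expression as a histogram, cutting tiers at the valleys.
3. Remove globins and other erythroid genes from the counts, then renormalise, reselect variable genes and recluster. The clusters should merge.
4. Keep clear B cells with adequate non-globin depth, checking that losses are similar across experimental groups. Since globin consumes reads, include tier as a covariate in differential expression and confirm results in globin-free wells.
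5. Next time, lyse with ammonium chloride, repeating if the pellet stays red. Try excluding Ter119-positive events, gate singlets tightly and use single-cell mode. Keep the scatter threshold low enough to detect red cells, because the sorter cannot reject what it cannot see.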